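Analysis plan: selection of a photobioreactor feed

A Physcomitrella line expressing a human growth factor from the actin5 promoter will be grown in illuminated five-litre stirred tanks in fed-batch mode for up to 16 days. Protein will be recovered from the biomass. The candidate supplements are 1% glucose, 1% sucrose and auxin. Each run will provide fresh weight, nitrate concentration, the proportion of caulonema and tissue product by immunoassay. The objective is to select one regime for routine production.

Use sugar-free medium and feed as the reference, and test auxin directly against it. Either sugar at 1% can remove most of the product over two to three weeks, and glucose should not be expected to compensate through growth.

The primary comparison will be untreated cultures against cultures given 10 µM 1-naphthaleneacetic acid on day 3, with at least three independent runs each. Sampling will continue to day 16 and will be daily on days 7–9, when reactor product is likely to peak.

The endpoint will be peak total yield, calculated as product per gram fresh weight multiplied by harvestable fresh weight. This accounts for any biomass lost with auxin. Caulonema proportion will not enter the ranking, because sugar and auxin both raise it while moving product in opposite directions.

The evidence on sugar is limited to one line, protein and promoter, so the size of the loss in these tanks is uncertain. Any sugar runs retained to check it will have matched sugar-free controls throughout. Agreement at one week will not be accepted as evidence that sugar is harmless at a later harvest.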